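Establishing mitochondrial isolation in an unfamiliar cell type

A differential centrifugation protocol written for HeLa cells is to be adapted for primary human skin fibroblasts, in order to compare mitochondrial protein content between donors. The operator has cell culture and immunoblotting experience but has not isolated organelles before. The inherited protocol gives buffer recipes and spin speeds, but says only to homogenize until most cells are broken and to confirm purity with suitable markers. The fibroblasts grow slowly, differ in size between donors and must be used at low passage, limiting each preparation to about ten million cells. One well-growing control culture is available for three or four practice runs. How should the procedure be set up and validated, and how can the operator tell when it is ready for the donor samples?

Standardize on percentage breakage, since stroke requirements vary with cell size. Practice at ten million cells.

1. First, swell cells in 1 mL hypotonic buffer for 10 minutes on ice. Homogenize with a tight Dounce, checking trypan blue every ten strokes until about 80% stain, with nuclei intact. Restore isotonicity immediately. Try a 27-gauge needle if cells resist.
2. Blot equal cell equivalents of every fraction for citrate synthase, TOM20, histone H3, tubulin and calnexin. Don't replace H3 with c-Jun or Jun-D, which may also reside in fibroblast mitochondria and make a clean preparation look contaminated. Heavy TOM20 in the low-speed pellet suggests underhomogenization, while cytosolic citrate synthase indicates damage. Some calnexin carryover is normal.
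3. Repeat unchanged twice. Proceed when mitochondrial recovery and enrichment agree within roughly 20%, with little H3 or tubulin.

Reserve whole-cell lysate from every donor, because it measures mitochondrial abundance without bias from isolation yield.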